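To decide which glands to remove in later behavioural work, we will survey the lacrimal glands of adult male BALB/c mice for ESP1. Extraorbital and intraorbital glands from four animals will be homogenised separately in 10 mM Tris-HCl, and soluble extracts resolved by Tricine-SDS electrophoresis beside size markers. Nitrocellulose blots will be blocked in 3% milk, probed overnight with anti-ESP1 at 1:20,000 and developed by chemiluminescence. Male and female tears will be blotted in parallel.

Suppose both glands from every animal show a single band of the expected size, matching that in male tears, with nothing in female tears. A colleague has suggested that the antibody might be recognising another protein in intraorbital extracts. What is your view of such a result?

The informative detail is that the intraorbital band runs alongside the band in both male tears and the extraorbital gland, an established source of ESP1. Tricine gels resolve small proteins well, so matching migration in this size range carries useful weight. The blank female tear lane adds the sex specificity expected of ESP1 and shows that the antibody is not detecting common tear proteins.

For the colleague's explanation to hold, the intraorbital gland would have to lack ESP1 yet contain another soluble protein of the same apparent size, recognised at a 1:20,000 dilution in all four animals. That protein would also have to be absent from female tears or never secreted. A related ESP peptide is conceivable, and a blot cannot formally exclude one, but nothing here points to it. There are no extra bands, size shifts or inconsistencies between animals. Two lacrimal glands making the same tear peptide is a much simpler explanation.

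The intended use also makes the remaining uncertainty unimportant. Leaving a gland that stains for ESP1 would risk residual secretion and undermine the behavioural experiment, so only strong evidence against the band would justify sparing it.

I would accept the result as good evidence that both the extraorbital and intraorbital glands of adult male BALB/c mice contain ESP1, and remove both pairs for the behavioural work.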